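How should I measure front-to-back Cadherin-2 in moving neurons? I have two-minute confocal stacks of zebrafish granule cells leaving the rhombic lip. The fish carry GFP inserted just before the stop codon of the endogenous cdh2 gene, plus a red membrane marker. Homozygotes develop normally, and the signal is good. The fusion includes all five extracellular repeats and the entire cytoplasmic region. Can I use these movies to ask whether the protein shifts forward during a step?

Your GFP sits in the endogenous gene, which makes these the right movies for the question. Keep the full-length fusion and analyze them directly.

Construct design becomes a concern when a cadherin is overexpressed beside the cell's own supply. Extra full-length protein can stop migration, and so can non-adhesive versions that retain the tail, probably because they compete for catenins. In that setting, people delete EC2–EC4 and exchange the tail for the fluorophore. Your fish have no added gene copies. The tagged molecules are their working cadherin, and those deletions would disable it.

Here is the usual analysis.

1. Correct for drift, subtract background, and choose cells that remain entirely within the stack for a complete step. Exclude recordings with saturated pixels.
2. Outline each cell using the red channel. Use that outline to tell surface clusters from Golgi and vesicle fluorescence. Mark contacts with other labeled cells, since both partners contribute signal there.
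3. Define the direction of travel and split the cell's length into three equal parts.
4. Sum the GFP in each part and divide by the sum for the whole cell. The three fractions should add to one, and this normalization cancels uniform bleaching.
5. Label frames as resting or elongating from cell shape alone. Average each phase separately, because mixing them can conceal a transient shift.
6. Compare the front fraction between phases within each cell, then summarize by embryo. Repeat the calculation on the red channel to see whether the front simply gains membrane.

As with any tagged allele, check speed and direction against siblings carrying only the membrane marker. A rising front fraction will show redistribution, although it will not establish that individual clusters slide forward. That separate question would need a photoconvertible tag, with a converted patch followed through a step of roughly 45–60 minutes.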